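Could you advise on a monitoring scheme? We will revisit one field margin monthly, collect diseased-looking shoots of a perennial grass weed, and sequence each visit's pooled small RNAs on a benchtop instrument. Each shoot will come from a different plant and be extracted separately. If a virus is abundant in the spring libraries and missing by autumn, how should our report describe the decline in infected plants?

Those libraries would not establish a decline. Sequencing can miss a virus in grass pools where most plants test positive, and spring's strong signal sets no detection limit for autumn. You could safely write "not detected by sequencing in autumn; number infected undetermined, with any missed infections probably yielding few viral small RNAs". Writing "the plants recovered" or "silencing weakened" would go too far. Run controlled RT-PCR on every month's pool, confirm the products by sequencing, and test each plant from the positive months. Compare those counts, with binomial intervals.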